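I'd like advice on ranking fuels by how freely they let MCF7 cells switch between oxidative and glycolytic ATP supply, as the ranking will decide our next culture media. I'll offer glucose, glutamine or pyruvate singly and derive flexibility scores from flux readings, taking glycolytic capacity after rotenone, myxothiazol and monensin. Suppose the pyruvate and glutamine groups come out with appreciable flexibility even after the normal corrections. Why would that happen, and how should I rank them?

Those groups can indeed score around 30%, although neither fuel feeds glycolysis. Drug-treated MCF7 cells without sugar retain an acidification signal worth about a sixth of the glucose capacity, and the score treats it as glycolytic ATP supply. Its origin is unsettled. Overestimated or non-glycolytic acid is one untested idea, and real glycolysis from remaining glycogen is also possible.

Run 2 mM glutamine, 10 mM glucose, your pyruvate group and cell-free blanks together. Starve for 25 minutes, then add fuel, 1 µM each of rotenone and myxothiazol, and finally 100 µM monensin. If the sugar-free groups clearly exceed blanks, report that residual capacity. Work out glycolytic capacity, total capacity and flexibility twice, once leaving it in and once subtracting it. This tests how sensitive the ranking is, without establishing which version is true.

If your choice of media holds both ways, proceed. Otherwise, compare lactate with proton output over the same post-drug period in glucose and glutamine wells. Near one-to-one agreement supports keeping the value, though without sugar it suggests a temporary draw on stores. Discard any clear excess of acid, and rank on what remains.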